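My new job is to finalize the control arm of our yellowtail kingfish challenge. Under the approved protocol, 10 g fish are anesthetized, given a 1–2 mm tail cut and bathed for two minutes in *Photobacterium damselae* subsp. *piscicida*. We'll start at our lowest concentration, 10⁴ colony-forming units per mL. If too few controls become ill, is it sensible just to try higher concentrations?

Yes, titration is the right move. I'd distrust it if the fish were intact, because the bacterium crosses their skin and mucus poorly, and brief baths then show no consistent dose response between 10⁴ and 10⁷ colony-forming units per mL. But our protocol already includes the tail cut. In cut kingfish of this size, mortality depends on dose and is high toward the top of that range. I'll keep the handling unchanged, test a concentration series in cut, unvaccinated fish from this cohort, and pick one that gives enough disease.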